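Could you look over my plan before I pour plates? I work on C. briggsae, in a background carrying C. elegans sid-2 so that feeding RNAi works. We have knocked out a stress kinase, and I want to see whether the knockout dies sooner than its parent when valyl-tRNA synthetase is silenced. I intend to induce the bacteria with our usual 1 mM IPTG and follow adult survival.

Titrate the IPTG first, aiming to shorten the parent's life by only about 15–20%. Severe loss of an essential enzyme can kill both strains equally fast, concealing any protection from your kinase. Try 0.1, 0.25 and 1 mM in culture, with matching plates, and feed from late L4. These starting values rest on limited C. elegans evidence, so let your pilot decide. Then compare both strains at the chosen dose, each against identically induced empty vector. Should they die early and together, reduce induction before calling the kinase dispensable.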